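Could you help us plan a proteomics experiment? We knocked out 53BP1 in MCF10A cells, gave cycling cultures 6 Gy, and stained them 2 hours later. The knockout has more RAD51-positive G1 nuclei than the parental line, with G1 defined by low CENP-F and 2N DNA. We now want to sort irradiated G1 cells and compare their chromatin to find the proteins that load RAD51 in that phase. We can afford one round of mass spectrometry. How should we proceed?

The natural first move is to tighten the G1 gate with a short EdU label and start sorting. However, even a perfectly pure G1 fraction can contain daughters of cells irradiated in G2 or mitosis. They are 2N, lack CENP-F and EdU, and carry their mother's damage. The G2 checkpoint does not reliably stop this, and if your knockout lets more cells through, that alone could explain your phenotype. Test it with division blocked before spending the budget.

1. For each line, prepare sham and irradiated cultures, each with vehicle or nocodazole. Start at 50 ng/mL and find the lowest concentration at which shams accumulate mitoses without anaphases or telophases.
2. Add the drug 1 hour before irradiation and maintain it until fixation 2 hours afterward, including in any fresh medium. This matters most, since a gap lets cells divide.
3. Keep EdU present throughout and exclude labeled nuclei, because early S cells have little CENP-F. Exclude mitotic and 4N cells too, as cells slipping out of arrest can resemble G1.
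4. Score about 200 G1 nuclei per set in each of three experiments. Record the positive fraction and, for crowded foci, total focus area multiplied by mean focus intensity per nucleus. Subtract each matching sham.
5. Confirm that irradiated S/G2 cells still form RAD51 foci in nocodazole, and stain for RPA to see whether G1 nuclei contain the resected DNA that RAD51 needs.

If the knockout's excess persists, recruitment within G1 is supported, and you can collect your proteomics samples under the same block. If it disappears, it probably came through division, and the search for G1 loading factors loses its basis. A partial drop suggests both sources. Evidence for this effect is narrow and rests on drug treatment, so let your own lines decide, and film them if you want to see the divisions directly.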